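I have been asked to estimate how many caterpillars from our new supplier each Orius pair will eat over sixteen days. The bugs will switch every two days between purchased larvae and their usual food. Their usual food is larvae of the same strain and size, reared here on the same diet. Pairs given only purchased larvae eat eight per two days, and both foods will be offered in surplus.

Alternation makes me pause, because a bug filled with something rich, such as moth eggs, can largely sit out two days of poor prey and eat only about a third of its baseline. That requires one food to be much better than the other. Here both are effectively the same caterpillar, so the bugs enter every period as hungry as those that supplied my baseline. Simple scaling by time is appropriate. Four periods at eight larvae each gives 32 purchased larvae per pair, half the continuous total, and I will report that.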